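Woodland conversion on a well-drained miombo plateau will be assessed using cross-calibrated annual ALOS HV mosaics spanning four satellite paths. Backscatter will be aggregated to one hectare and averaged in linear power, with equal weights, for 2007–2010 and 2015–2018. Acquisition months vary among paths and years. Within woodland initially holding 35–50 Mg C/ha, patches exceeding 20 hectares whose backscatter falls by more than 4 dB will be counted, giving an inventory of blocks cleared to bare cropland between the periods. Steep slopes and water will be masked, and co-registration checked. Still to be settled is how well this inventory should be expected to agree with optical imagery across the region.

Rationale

Agreement depends on whether clearing moves HV backscatter well past 4 dB while other influences stay well short of it. L-band response flattens as biomass rises, so stands holding 35 and 50 Mg C/ha may look similar. That would hamper estimates of carbon loss, but it scarcely affects this count. Either stand scatters strongly from trunks and branches, whereas bare fields return little cross-polarised power, and the expected contrast is roughly 7 to 10 dB.

Variable acquisition months are the most plausible source of regional bias, because soil and canopy moisture can shift whole paths together. In standing woodland, however, such shifts are typically around 1 to 2 dB, and four-year averaging reduces them further. Wet, rough tillage could brighten a cleared field and narrow the margin, but rarely enough to erase it. Seasonal flooding, which could produce much larger swings, is unlikely on a well-drained plateau with water masked. Faint path seams may therefore appear in the difference image without materially changing the inventory.

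Averaging in linear power gives bright years disproportionate influence. For a true fall of 8 dB, one wooded year remaining in the later period reduces the measured fall to about 4.3 dB, and two reduce it to about 2.4 dB. Blocks cleared during 2015–2018 will consequently often be omitted. The target, though, is conversion between the periods, and those blocks are already cleared in all four later mosaics. Partial thinning and substantial regrowth likewise fall outside the stated class.

Speckle and boundary mixing matter little at this scale. Each hectare combines many looks over several years, and a false detection would require more than twenty adjoining hectares to cross the threshold. Only patches near the size limit should change category readily.

Close agreement with optical imagery of the same class and interval is therefore expected across all four paths, with fairly high confidence. Residual differences should concentrate at patch edges and in marginally sized blocks, and the inventory can proceed as designed.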